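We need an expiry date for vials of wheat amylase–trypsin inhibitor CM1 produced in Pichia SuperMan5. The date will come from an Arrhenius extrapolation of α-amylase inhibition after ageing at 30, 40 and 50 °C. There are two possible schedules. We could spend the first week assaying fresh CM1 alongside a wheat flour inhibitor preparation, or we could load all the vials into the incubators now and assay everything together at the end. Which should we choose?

Choose the preliminary week, because the expiry calculation depends on a nonzero starting activity.

For first-order loss, A(t) = A₀exp(−kt). Each temperature supplies k from the slope of ln[A(t)/A₀] against time. Extrapolating ln k against 1/T, with T in kelvin, gives the storage rate, and the time to 90% activity is 0.105/k.

CM1 from SuperMan5 shows no inhibition of commercial α-amylase or trypsin, probably because it is misfolded. With A₀ indistinguishable from zero, every ratio is noise. Unchanging readings could even be mistaken for an excellent shelf life.

Use the week to titrate both preparations, including matched buffer and a mock purification. Keep amylase if CM1 alone among the recombinant, buffer and mock samples inhibits, and does so dose-dependently. If the flour preparation also fails, check it, the assay and the enzyme source. If only the flour preparation works, measure circular dichroism. Little helix points to a folding problem, while a helical spectrum makes another target worth testing.

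Load the incubators once fresh protein gives a dose response and deliberately damaged protein inhibits less.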